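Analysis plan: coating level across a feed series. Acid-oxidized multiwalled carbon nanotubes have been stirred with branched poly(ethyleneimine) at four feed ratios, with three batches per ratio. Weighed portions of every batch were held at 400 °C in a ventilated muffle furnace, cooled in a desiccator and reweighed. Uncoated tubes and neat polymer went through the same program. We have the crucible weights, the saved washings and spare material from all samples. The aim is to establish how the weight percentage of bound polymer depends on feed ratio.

Polymer content will be determined by nitrogen balance. The furnace losses will serve only as qualitative evidence of coating.

Heating in furnace air has the same weakness as oxidative thermogravimetry. Oxidized tubes carrying a polyamine appear to burn with it at temperatures that bare tubes withstand. Their carbon is then counted as polymer, which can inflate the loading two- to threefold. Subtracting the uncoated blank does not remove this error, because neither control crucible contains both components in contact.

1. Wash each batch free of unbound polymer and any nitrogen-containing reagent or solvent, retain the washings, and dry to constant mass.
2. Submit unheated portions of every batch, the starting oxidized tubes and the applied polymer, in the same salt or free-base form, for replicate CHN analysis.
3. Confirm that each batch's nitrogen gain clearly exceeds replicate scatter. Otherwise, report its loading as too low to quantify.
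4. Using nitrogen mass percentages, calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes). This assumes that bound and neat polymer have the same composition.
5. Take nanotube wt% as 100 minus polymer wt%, and plot loading against feed ratio with the spread between batches.
6. Compare each furnace loss with the calculated polymer content plus the loss expected from the tube fraction alone. Flag a large excess as probable early combustion of the tubes.
7. Assay free polymer in the supernatants and washings, and subtract it from the amount added to obtain an independent loading.

Early combustion is an inference from a narrow range of materials, so steps 6 and 7 will test whether it applies to ours. No fixed correction factor will be applied to the furnace data. For any batch lacking a nitrogen result or an independent loading, we will report mass loss and leave composition undetermined.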